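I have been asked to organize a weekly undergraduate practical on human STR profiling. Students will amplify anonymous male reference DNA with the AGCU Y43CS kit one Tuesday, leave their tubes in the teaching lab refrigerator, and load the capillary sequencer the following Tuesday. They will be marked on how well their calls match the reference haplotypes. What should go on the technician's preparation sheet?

The seven unfrozen days between sessions are what catch my eye. Taq carries on working after the program ends, and with this kit a week at 4°C gives the worst loci an extra peak, about one base longer and roughly a quarter as tall as the allele. Students would lose marks for my timetable. A rack forgotten on the bench would be worse, since within days those alleles become clean single peaks of the wrong size.

If the enzyme is putting a second untemplated base on fragments that already carry an A, that would explain the spacing. In any case, reheating before injection won't remove the peak, and a longer final extension increases it.

EDTA to about 3 mM or three volumes of formamide, added immediately, would prevent it. So would freezing, which covers our week and spares everyone a pipetting step. Another Taq kit might share the problem, so a change of supplier would call for comparing fresh and stored product.

The sheet will tell the technician to move every tube to −20°C as soon as cycling ends and thaw it just before loading.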